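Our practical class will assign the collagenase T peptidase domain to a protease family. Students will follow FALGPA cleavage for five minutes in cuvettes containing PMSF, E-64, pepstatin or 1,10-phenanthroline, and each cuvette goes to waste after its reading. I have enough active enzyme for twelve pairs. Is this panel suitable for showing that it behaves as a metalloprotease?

Keep the panel, and compare each initial rate with a solvent-matched control, calculating inhibition as 1 − (inhibited rate/control rate). Selective inhibition by phenanthroline supports a metalloprotease assignment.

Chelator choice becomes a problem when this domain must regain activity after overnight treatment. It recovers from EDTA with zinc plus calcium, whereas the loss from phenanthroline persists. Your students read each cuvette with inhibitor present and then discard it, so nothing depends on recovery. Labs report mixed results with these chelators, so run the panel once yourself before class.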